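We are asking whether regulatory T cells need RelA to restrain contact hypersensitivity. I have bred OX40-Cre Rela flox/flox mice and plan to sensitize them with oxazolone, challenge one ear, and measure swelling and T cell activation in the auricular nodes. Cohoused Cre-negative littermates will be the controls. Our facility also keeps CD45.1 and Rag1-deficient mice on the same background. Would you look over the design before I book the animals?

The most important change is to use your mutants as donors. OX40-Cre is extensively active in the epidermis and hair follicles of healthy mice, so their keratinocytes may lack RelA too. Defective skin can itself enlarge nodes and activate normal T cells, which your littermate comparison would misread as failed regulation.

1. Pass a single Cre copy through the mother, since recombination is frequent in the male germline, and cross in a Rosa26 reporter.
2. Look for the reporter in ear sections from untreated Cre-positive mice. Do not substitute OX40 staining, which can be negative where recombination has occurred.
3. Quantify Rela deletion in sorted keratinocytes and T cells. The evidence for epidermal activity rests on reporter imaging and one floxed gene, and alleles vary in sensitivity.
4. Reconstitute irradiated, Cre-negative CD45.1 hosts with Cre-positive marrow that is either Rela flox/flox or Rela wild-type. Allow eight to twelve weeks and verify chimerism before sensitizing.
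5. Switch to Rag1-deficient hosts if surviving host regulatory cells could hide the defect. To rule out other marrow-derived cells, transfer purified T cells, in large numbers to limit activation driven by lymphopenia.
6. Give wild-type marrow to mutant and control hosts to measure what the epidermis contributes.

Swelling caused by T cell deletion should track the donor. If it tracks the host, suspect the skin, as you should if unchallenged mutants have large skin-draining nodes but normal spleens and mesenteric nodes. Any spontaneous dermatitis that persists on a Rag-deficient background does not require T cells.

When genotyping ear punches, expect deleted and floxed bands without a wild-type band. Keep those mice, and test sorted B cells and Cre-negative littermates for inherited deletion.

You can return to intact animals if Rela proves unrecombined in keratinocytes, or if its loss there demonstrably leaves your readouts unchanged.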